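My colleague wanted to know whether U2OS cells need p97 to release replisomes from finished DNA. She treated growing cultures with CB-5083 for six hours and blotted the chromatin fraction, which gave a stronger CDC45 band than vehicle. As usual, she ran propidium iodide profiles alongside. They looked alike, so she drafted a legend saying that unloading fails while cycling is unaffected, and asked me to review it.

The legend goes beyond her data. The share of cells in each phase depends on how long that phase lasts relative to the others. Six hours without p97 activity appears to stall them all, so a nearly motionless culture can give a normal profile. Forks that never finished would then contribute to her band.

She needs to mark cells before treatment and see where they end up. I recommended these steps.

1. Label parallel dishes with 10 µM EdU for 20–30 minutes before any drug is added, and harvest one as time zero.
2. Wash out the EdU, then add CB-5083 or vehicle exactly as for the blot.
3. Harvest at three hours, at six hours, and when a pilot shows that vehicle cells have completed S phase.
4. Stain for EdU, DNA and phospho-histone H3.
5. For undivided EdU-positive cells, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Check that vehicle cells move from near 0.5 towards 1, then compare the increases. Also count labelled cells reaching 4N or returning to G1, keeping divided cells out of the mean because they would lower it.
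6. Compare mitotic fractions, and give separate dishes a final EdU pulse. Both readings are likely to fall with the drug, although that pulse alone cannot show how far cells travelled.

The fifth step matters most. Normal advance, together with normal synthesis, would let her read excess CDC45 in G2 cells as support for failed unloading. A lag would leave stalled and terminated replisomes unresolved, even at equal DNA content. She should then deplete LRR1 or UBXN7, which can cause retention without lowering EdU incorporation.

If she identifies G2 cells by imaging, she should also inspect her gates, since p97 inhibition dims CENPF and yields smaller G2 nuclei.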